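Anyone sequencing bacteria would assume that alkaline extraction, which separates DNA strands, rules out library methods needing paired strands. Yet cleaned GenoLyse extracts of tuberculosis cultures can sequence well. Enough usable DNA persists or re-forms, though nobody knows how.

Spiders kept for years at room temperature in 95% ethanol seem equally hopeless for RNA. They can yield thousands of coding sequences, probably because dehydration slows decay and overlapping fragments suffice. Both measurements need less than an undamaged specimen.

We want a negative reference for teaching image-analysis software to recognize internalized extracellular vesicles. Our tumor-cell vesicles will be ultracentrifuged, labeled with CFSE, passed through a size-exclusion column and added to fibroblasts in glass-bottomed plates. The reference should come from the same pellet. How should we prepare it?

Any reference made by destroying a sample depends on losing the detectable part. Detergent is the obvious choice, but stainable particles may outlast it, as readable nucleic acid outlasts alkali or storage. The software could then learn to reject real vesicles.

Five minutes in 1% Triton before labeling can leave nearly undiminished puncta despite low dye-only and medium-only controls. These could be vesicles or protein aggregates, and no fix is validated.

1. Pilot detergent lysis with larger volumes and longer incubations.
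2. Compare treated and untreated eluates by particle count, fluorescence and electron microscopy.
3. Dose equal volumes from equal starting material.
4. Accept the reference only if labeled particles disappear and cellular fluorescence approaches dye-only levels.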